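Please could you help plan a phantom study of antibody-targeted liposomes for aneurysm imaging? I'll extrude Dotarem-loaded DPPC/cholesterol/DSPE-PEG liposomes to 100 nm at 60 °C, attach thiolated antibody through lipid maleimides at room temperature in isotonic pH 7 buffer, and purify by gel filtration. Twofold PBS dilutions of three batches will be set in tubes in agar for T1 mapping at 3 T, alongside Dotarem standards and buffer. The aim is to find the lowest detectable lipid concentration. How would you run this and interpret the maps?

If your limit proved wrong despite good standards, I would first suspect water exchange. DPPC/cholesterol membranes restrict water's access to encapsulated Dotarem, so its relaxivity can be severalfold lower than free Dotarem's and will depend on temperature. That would distort gadolinium concentrations read from the standards, but a limit measured directly against lipid remains valid at the scanning temperature.

Leakage could also flatter sensitivity, although these membranes should retain Dotarem well if the loading solution is near isotonic. Neat Dotarem is strongly hypertonic, so if you use it, check an ultrafiltrate after scanning.

Your plan should work. Measure phospholipid and total gadolinium after gel filtration, using a lipid assay unaffected by phosphate buffer. Prepare eight to ten dilutions in sealed tubes, intersperse several PBS blanks, and equilibrate, ideally at 37 °C. Use inversion recovery with a repetition time around 15 seconds, and take central regions from each tube. Plot 1/T1 minus the buffer value against measured lipid, then report the lowest concentration exceeding the blanks by three between-tube standard deviations in all batches. Use the Dotarem standards to check the mapping. The result is a phantom detection limit, while visibility in an aneurysm will also depend on binding and partial-volume effects.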